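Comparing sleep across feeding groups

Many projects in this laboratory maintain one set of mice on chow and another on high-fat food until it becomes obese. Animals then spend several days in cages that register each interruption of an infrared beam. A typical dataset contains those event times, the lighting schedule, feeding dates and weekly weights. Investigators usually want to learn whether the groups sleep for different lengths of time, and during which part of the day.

1. Use EEG/EMG to compare sleep. Scoring stillness as sleep can wipe out the hour or two of extra daily sleep in obese mice. Thresholds of 20, 30, 40 and 50 seconds share this weakness, so agreement among them proves little.
2. Label beam data as locomotor activity. Give counts per mouse by phase and two-hour bin, and state that they leave the sleep question open.
3. Track weight throughout recording. Tethered mice with scant bedding and no nest may stop gaining normally, which undermines the comparison.
4. After a recent diet switch, regress each outcome on both current weight and percentage weight change. Sleep can change within a week while the mice remain active.
5. Validate any proxy against concurrent EEG in each group and phase, because accuracy in lean mice may not transfer. Take proxy minus EEG sleep per mouse, then subtract the lean mean from the obese mean. Accept only an error much smaller than your expected effect, and retest tuned thresholds on other mice. Existing evidence covers only C57BL/6J males and leaves longer thresholds and other sensors untested.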